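A ratio misleads when its denominator changes independently of the thing being studied. Calcium imaging with Fura-2 shows how. Signals from two excitation wavelengths are divided, supposedly cancelling dye fading, but they can fade at different speeds. The ratio then drifts, and downward drift makes calcium peaks look smaller and recovery quicker.

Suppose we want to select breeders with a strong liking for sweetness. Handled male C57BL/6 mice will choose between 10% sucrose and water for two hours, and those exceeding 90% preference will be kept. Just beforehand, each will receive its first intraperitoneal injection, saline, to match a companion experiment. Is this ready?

This score is another ratio whose divisor can wander and carry the answer with it.

| Imaging | Drinking |
|---|---|
| Numerator signal | Sucrose intake |
| Reference signal | Sucrose plus water |
| Unequal fading | Extra water after injection |

An unfamiliar injection can raise water intake, probably through stress, while sucrose hardly changes. Keen sucrose drinkers could miss the cutoff.

The plan isn't ready, and unlike fading, this shift cannot be extrapolated from a baseline. If the injection must stay, record three or four uninjected sessions, then inject saline before sessions on consecutive days, since alternate days may not suffice. Allow about two weeks, and select breeders only when water intake on injected days has returned to its uninjected range.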